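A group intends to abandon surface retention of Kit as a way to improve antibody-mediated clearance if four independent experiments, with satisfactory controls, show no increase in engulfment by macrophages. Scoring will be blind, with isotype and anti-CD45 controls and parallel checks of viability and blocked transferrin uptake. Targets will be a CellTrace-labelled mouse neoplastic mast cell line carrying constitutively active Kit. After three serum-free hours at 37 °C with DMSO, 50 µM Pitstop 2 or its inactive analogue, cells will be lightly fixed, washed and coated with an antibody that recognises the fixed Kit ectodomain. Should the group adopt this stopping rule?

A null result would end this line of work, so I need it to mean that extra surface Kit failed to improve engulfment. Blind scoring and four experiments address bias and reproducibility. The isotype control shows background uptake of fixed cells, and anti-CD45 shows that the macrophages can respond to an opsonised target. Fixing and washing should prevent both antibody internalisation and appreciable carryover of Pitstop into the macrophages, while the antibody is known to recognise fixed Kit. Serum-free treatment avoids sequestration of the drug, and toxicity is being monitored.

The only evidence for retention, though, is blocked transferrin uptake. That shows that clathrin-mediated endocytosis was inhibited, but says little about how much Kit ends up on the surface. Constitutively active Kit often resides largely inside the cell, in the Golgi region or endolysosomes, depending on the mutation and the line. Blocking uptake will enlarge the surface pool only if enough receptor reaches the membrane during those three hours and would otherwise leave by a route that Pitstop inhibits. That may be true here, but slow delivery, another uptake route or ectodomain shedding could each leave surface Kit almost unchanged.

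In that case every listed control could pass, including anti-CD45, whose abundant target needs no retention, and all four experiments would be negative without ever testing the idea. Repetition would simply reproduce the same gap.

Closing it is cheap. I would take aliquots from all three treatments, fixed and coated exactly as for the macrophages, and measure bound antibody by flow cytometry, excluding permeable cells so that internal Kit is not counted. If Pitstop clearly raises surface binding over both DMSO and the inactive analogue, and engulfment still does not increase, stopping is justified. If binding does not rise, those experiments should not count, and the group needs another way of holding Kit at the membrane before judging the strategy.

They should adopt the rule only with a demonstrated rise in surface Kit written in as a condition.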